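A thin bar of light flickers across a retina while an electrode records from a motion-sensitive neuron. Each flash excites many overlapping inputs. Their sum reveals differences in timing but can hide differences in the size of the area each input watches, which in models can also create a preference for one direction.

Biochemists meet something similar in the cells lining blood vessels. A regulator called DLC1 can block activation of the signalling protein Rho at the cell's underside, yet extracts of whole cells show plenty of active Rho. In both cases, the measurement adds the parts together before anyone can see how they differ.

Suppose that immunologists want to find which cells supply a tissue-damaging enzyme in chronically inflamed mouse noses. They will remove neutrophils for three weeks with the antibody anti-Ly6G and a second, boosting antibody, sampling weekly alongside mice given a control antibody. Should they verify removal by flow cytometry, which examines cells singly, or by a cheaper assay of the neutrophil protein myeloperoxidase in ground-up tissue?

Grinding merges cells as the neuron merges inputs. Nasal neutrophils come with or without a surface marker called Siglec-F, and survivors of one kind could mask the other's disappearance. If the damaging enzyme vanished while myeloperoxidase fell modestly, its source might be misidentified.

Prolonged treatment can indeed remove Siglec-F+ cells more consistently, for unknown reasons. Results vary among laboratories, so this needs testing. Choose cytometry, but do not pool its counts either. Stain Siglec-F on the surface and Ly6G inside the cells, since injected antibody covers the outer Ly6G. Then report the number of each kind, against matched controls, at every weekly sampling.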